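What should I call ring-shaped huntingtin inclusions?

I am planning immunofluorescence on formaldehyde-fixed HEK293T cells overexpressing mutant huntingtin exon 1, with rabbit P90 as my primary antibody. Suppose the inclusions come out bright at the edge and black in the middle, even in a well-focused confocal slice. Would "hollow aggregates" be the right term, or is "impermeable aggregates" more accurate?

Best answer: What stands out is that both names would rest on P90 alone. In these cells, at either 39 or 72 glutamines, P90 outlines inclusions that the mouse antibody PHP9 stains right through. Nobody should infer an empty or impermeable middle from that outline, however good the focus.

Put both antibodies on the same coverslip, P90 at 0.5 μg/ml and PHP9 at 3–4 μg/ml, overnight at 4 °C. Detect them with differently colored species-specific secondaries at 1:400 for 2 hours at room temperature. Include untransfected cells, and capture both channels at each inclusion's center. Don't drop P90, because PHP9 labels diffuse protein poorly and apparently misses some inclusions.

If PHP9 lights up the black middle, both of your terms are wrong, and you should write "antibody-dependent staining." If the two antibodies both give filled spots, use either for imaging. If you get two rings, or barely any PHP9 signal, describe only the staining, leave the core uninterpreted, and try a different clone or epitope retrieval.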